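# Comparing autolysis between related lactococcal strains

## Triton can hide a strain difference

In *Lactococcus lactis* IL1403, prophage-free cells lyse faster than their parent in plain phosphate buffer at 37 °C. With 0.05% Triton X-100, they lyse alike at both 30 and 37 °C. In plain buffer at 30 °C, both lyse weakly. Halos around colonies growing on agar containing killed *Micrococcus* also look alike at both temperatures.

The usual assays can therefore miss a difference entirely. When testing whether a genetic change alters autolysis, cross detergent with temperature and make plain buffer at 37 °C a main comparison.

## Preparing and reading the suspensions

1. Grow at least three independent cultures per strain in M17 with 0.5% glucose to an OD600 of 0.6.
2. Pellet at 5,000 × g for 15 minutes at 4 °C. Wash once in 50 mM potassium phosphate, pH 7.0.
3. Resuspend in that buffer to an OD600 of 0.7, with and without 0.05% Triton.
4. Incubate in microplates at 30 and 37 °C, reading OD600 every 15 minutes.
5. Calculate percentage lysis as 100 × (1 − ODt/OD0), using blank-corrected readings at time t and time zero.

## Choosing among the four conditions

Compare strains within each condition against variation between cultures. If only plain buffer separates them, keep that condition. If the gap persists in Triton, the standard detergent assay is enough. If they lyse clearly but equally, report no difference under those conditions. If both barely lyse, run longer. Without room for all four, use plain buffer at 37 °C.

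## What a gap at 37 °C means

The faster lysis also occurs in partly cured strains lacking prophage bIL285. A protein from that prophage might protect cells by altering the membrane, but this has not been shown. A heat-dependent change in the wall or autolysin control is also possible, as is another mutation acquired during curing. Partly cured strains offer a workable way to narrow down the element; restore it or delete it independently before assigning the cause.

Note which strain the detergent shifts before proposing a mechanism. At 37 °C, Triton closes the gap by reducing the cured strain's lysis, leaving the parent's about the same.

## Beyond washed IL1403 cells

This pattern is known for washed, exponential-phase IL1403 derivatives. It is not established for other backgrounds, changes unrelated to prophages, or cheese. The difference may arise only at the higher temperature, so report it as specific to the conditions tested. If your question concerns only detergent-induced lysis or lysis at 30 °C, the usual assay under those conditions is right. Otherwise, before calling two strains alike, compare them without detergent at 37 °C.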